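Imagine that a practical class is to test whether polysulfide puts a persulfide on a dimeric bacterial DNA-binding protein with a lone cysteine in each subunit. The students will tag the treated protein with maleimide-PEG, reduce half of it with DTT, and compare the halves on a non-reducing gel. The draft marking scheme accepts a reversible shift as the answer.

Which sample is missing? The class needs treated, untagged protein on the same gel. Such material can run entirely as a dimer even when tagging gives a monomer with DTT-removable PEG.

Would that dimer band show that the subunits were already linked in the tube? It would not settle the matter. Tagging may either sever an existing sulfur bridge or stop persulfides from linking during sample preparation.

What conclusion deserves full marks when the lanes conflict? Give credit for saying that the adduct supports added sulfur while declining to specify the protein's form before tagging.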